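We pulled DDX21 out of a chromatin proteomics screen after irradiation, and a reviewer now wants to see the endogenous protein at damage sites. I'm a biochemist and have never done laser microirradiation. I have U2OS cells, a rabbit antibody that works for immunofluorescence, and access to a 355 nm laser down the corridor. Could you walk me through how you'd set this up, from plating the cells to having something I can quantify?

I'd sensitise the cells with BrdU, cut stripes, and co-stain DDX21 with γH2AX over a short time course. Plate U2OS in gridded glass-bottom dishes to reach about 70% confluence on the day, with 10 µM BrdU for the last 24 hours. Before irradiating, change to phenol red-free medium and keep the stage at 37°C, adding HEPES if there's no CO2.

Ask the laser's owner for starting settings and spend one dish on a power series. Choose the lowest power giving narrow, continuous γH2AX lines without pan-nuclear staining or visible scars. Then stripe about 50 nuclei per dish, noting grid squares and times, and fix separate dishes at roughly 2, 10 and 30 minutes. Keep one unirradiated.

Fix in 4% formaldehyde for 10 minutes, permeabilise in 0.5% Triton for 5, and block in 3% BSA. Use your antibody at its usual dilution with mouse anti-γH2AX, putting DDX21 in green and γH2AX in far red to avoid bleed-through. In duplicate dishes, pre-extract with 0.2% Triton in cold CSK buffer for two minutes before fixing, since soluble protein can hide a weak stripe.

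Bright nucleoli can also hide stripes, so pilot extra dishes with 40 nM actinomycin D, added an hour before irradiation and kept in the imaging medium. This preferentially inhibits RNA polymerase I and can release nucleolar proteins. Keep the dose low, since blocking polymerase II can impair recruitment. It helps for EXOSC10 but may not for DDX21, so check that the drug alone moves DDX21 into the nucleoplasm without raising γH2AX, and report treated and untreated dishes separately.

Image with constant settings, exposing for the nucleoplasm because DDX21 is very bright in nucleoli. In Fiji, define each stripe using γH2AX, exclude nucleoli, and divide the background-subtracted DDX21 intensity by that in adjacent nucleoplasm. Ratios above one indicate enrichment. Plot individual cells, but run statistics on the means of three independent experiments.

For the reviewer, show that DDX21 siRNA removes the signal. A dish given 1 to 10 µM olaparib for an hour beforehand is also worthwhile, as many RNA-binding proteins depend on PARP for recruitment. If stripes remain unconvincing, ChIP at induced breaks in DIvA cells tests the endogenous protein and plays to your biochemistry.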